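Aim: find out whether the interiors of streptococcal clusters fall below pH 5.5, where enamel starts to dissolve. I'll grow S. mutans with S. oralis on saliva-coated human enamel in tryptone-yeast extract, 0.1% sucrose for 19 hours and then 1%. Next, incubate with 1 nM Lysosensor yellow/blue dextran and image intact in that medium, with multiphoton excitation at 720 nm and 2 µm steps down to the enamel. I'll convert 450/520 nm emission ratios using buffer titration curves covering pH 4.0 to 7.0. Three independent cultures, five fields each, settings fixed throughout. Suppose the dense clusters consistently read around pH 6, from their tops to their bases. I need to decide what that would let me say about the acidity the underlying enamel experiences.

Consider a cell deep in one of your clusters. Given 1% sucrose, it ferments within minutes, surrounded by neighbours doing the same. That is about 29 mM sucrose, enough for roughly 100 mM lactic acid, so a uniform pH 6 down to the enamel would be surprising.

The cells could be in a different state when imaged, since fresh medium washes out acid and cooling slows glycolysis. But with sucrose present they should resume acidifying, and if they have exhausted it, the spent medium should remain acidic. Handling could explain an early high reading, but less readily a consistent one.

The larger problem is that those cells contain NADH, which is well excited by two photons at 720 nm and emits around 460 nm. That falls in the channel your indicator uses to report higher pH. The medium and enamel also fluoresce. Background only needs to be a sizeable fraction of the dye signal to distort the ratio, and 1 nM is roughly a thousandth of the usual micromolar working concentration. Here it probably dominates, especially in dense clusters, and buffer calibration does not account for it. An acidic cluster could therefore give a steady, falsely high reading, near the upper end of the dye's useful range.

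You could not conclude that the enamel stays above pH 5.5. The flat pH 6 most likely reflects autofluorescence, and the real pH could be well below the threshold. Image matched biofilms without dye at identical settings, where I expect you will see much the same signal. Then raise the probe to around 1 µM, confirm that it clearly exceeds background in both channels, and calibrate at several depths in biofilms equilibrated with strong buffers of known pH. Once a cluster held at pH 5 reads correctly at its base, repeat the measurement at 37 °C over time after adding sucrose.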